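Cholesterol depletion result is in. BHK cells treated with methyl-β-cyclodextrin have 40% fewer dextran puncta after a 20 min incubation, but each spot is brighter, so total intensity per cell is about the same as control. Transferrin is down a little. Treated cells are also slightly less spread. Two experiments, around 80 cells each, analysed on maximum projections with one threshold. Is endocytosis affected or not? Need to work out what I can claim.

I can claim that methyl-β-cyclodextrin changes the distribution of dextran, giving fewer, brighter puncta with no detectable change in total signal at 20 minutes. I can't yet claim that uptake is inhibited, or that it is unaffected, and two experiments make this preliminary. The total reflects entry minus exit, so it could stay level if both slowed, which I'd need to test in these cells.

My best guess is that similar amounts of dextran occupy fewer or more clustered compartments. However, less spread cells stack vesicles in depth, so maximum projections could merge them and produce the same pattern. Those projections also discard intensity, making my totals unreliable. The small transferrin drop is plausible, since cholesterol depletion also impairs clathrin-mediated uptake.

First I'll reanalyse the existing stacks, checking for saturation, measuring background-subtracted totals from sum projections, and counting spots in 3D across several thresholds. I'll also compare cells of similar spread area. If the count difference disappears, it was probably geometry or thresholding. If it persists with equal totals, that supports altered endosome organisation.

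For the third experiment, I'll add a 1 minute pulse at 1 to 2 mg/mL to measure entry, since dextran can start leaving within minutes, and an on-ice control for surface binding. To test retention, I'll load untreated cells, wash and chase with or without cyclodextrin, sampling closely over the first 5 minutes and continuing through the usual treatment time. Filipin staining will confirm depletion, and rescue with cholesterol-loaded cyclodextrin will test specificity. I'll use experiments rather than cells as replicates, and only claim reduced endocytosis if early uptake falls and cholesterol restores it.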